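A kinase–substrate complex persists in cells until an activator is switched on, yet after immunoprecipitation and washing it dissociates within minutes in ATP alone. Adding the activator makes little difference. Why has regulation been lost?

Most likely, washing removed something that stabilises the complex, since it persists in cells despite millimolar ATP. Suspect bound ADP first. If the activator speeds ADP release from a stalled kinase, emptying the pocket lets ATP bypass that step.

- Preload the beads with 10 µM ADP and 10 mM magnesium chloride. Without washing, add 100 µM ATP with or without activator. Restored dependence suggests regulated exchange, which you can confirm by measuring ADP dissociation.
- If preloading changes nothing, test for a lost inhibitor or scaffold. Wash briefly at physiological salt, or add back concentrated, desalted lysate from unstimulated cells.
- Dilution may prevent the rebinding that sustains the complex in cells. Try adding free substrate and measuring steady-state occupancy.
- The kinase may have become activated during isolation. Blot for co-purifying activator and regulatory phosphorylation, and work quickly with phosphatase inhibitors.

Also compare ATP, ADP and AMP-PNP to distinguish nucleotide binding from phosphorylation, sampling within seconds in case you are missing an acceleration. If add-back fails, follow release in cells by BRET.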